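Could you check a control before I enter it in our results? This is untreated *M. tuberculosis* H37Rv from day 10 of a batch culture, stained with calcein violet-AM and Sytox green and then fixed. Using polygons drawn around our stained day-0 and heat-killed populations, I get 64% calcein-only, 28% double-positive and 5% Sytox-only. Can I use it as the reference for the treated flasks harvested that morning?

Yes, use it as measured. A reading of 64% would need investigating in an exponential culture, which should reach about 90–95% even after fixation when the gate encloses the stained live cluster. Your culture is ten days old, however, and your gates already come from stained controls. At that age, roughly 60–70% is expected, with most other cells double-positive and few Sytox-only. Keep the gates, report each fraction, and compare the treated flasks with this control. Avoid labelling the double-positives dead, since ageing cultures can retain high colony counts.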